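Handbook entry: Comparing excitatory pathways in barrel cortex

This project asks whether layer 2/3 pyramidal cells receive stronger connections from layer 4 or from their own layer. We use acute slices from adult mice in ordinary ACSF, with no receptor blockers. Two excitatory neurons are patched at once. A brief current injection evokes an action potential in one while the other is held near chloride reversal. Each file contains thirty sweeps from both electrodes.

The presynaptic spike is driven by a pipette and recorded on every sweep. Inputs go missing when broad glutamate uncaging also fires parvalbumin interneurons, which can suppress excitatory spikes. Nothing comparable precedes your spike, so proceed without silencing interneurons.

1. Align sweeps to the presynaptic action potential, because this separates evoked currents from spontaneous ones.
2. Average the EPSC amplitudes with failures included, because failures contribute to mean strength.
3. Report amplitude and the fraction of pairs connected for each pathway, because either can differ between layers.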